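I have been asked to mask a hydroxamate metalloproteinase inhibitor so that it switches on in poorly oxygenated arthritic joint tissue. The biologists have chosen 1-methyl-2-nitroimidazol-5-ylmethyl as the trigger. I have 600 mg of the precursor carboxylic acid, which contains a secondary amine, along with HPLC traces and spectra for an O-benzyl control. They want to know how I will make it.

Ordinarily I would prepare the alkoxyamine through N-hydroxyphthalimide and couple it, but the alkoxyamine bearing this nitroimidazole is unstable. Its decay is not well characterized, so I cannot count on speed or an ice bath. I will build the hydroxamic acid and attach the trigger afterward.

My amine needs a Boc group first. Then I will give the acid an hour with 1.5 equivalents of carbonyldiimidazole in dry THF, followed by 18 hours with 2 equivalents of hydroxylamine hydrochloride.

The isolated product gets NaH in dry DMF for 20 minutes at −5 °C, then the chloromethyl nitroimidazole, starting at 1.0–1.1 equivalents each, and 18 hours at room temperature. I must contain that potent alkylator and keep the batch small and unheated, since NaH/DMF can run away.

Around 70–85% O-alkylation is plausible, but that expectation rests on a cinnamic scaffold, so I will pilot mine. A gain of 139 Da cannot locate the group. I want an oxygen-bound methylene by carbon NMR and no ferric chloride color before deprotecting with TFA and triisopropylsilane.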